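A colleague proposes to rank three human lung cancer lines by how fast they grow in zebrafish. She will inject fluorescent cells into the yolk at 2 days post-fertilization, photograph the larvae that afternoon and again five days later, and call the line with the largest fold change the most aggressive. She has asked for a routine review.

The ranking could reflect tolerance of the yolk more than aggressiveness. Grafts there may expand, idle or disappear: Ewing sarcoma nearly vanishes in yolk while growing in the perivitelline space. Two photographs would also miss a course like that of B16 melanoma, which builds for three days in yolk at 31 °C and then falls steeply.

Labs do not all obtain the same patterns, so she should pilot each line at both sites, at a shared temperature, with images every day through day 6. She should track area times mean fluorescence, calibrated to cell number and relative to day 0. Her fold change stands for curves without a peak. Peaked curves need both peak/initial and final/peak.

For a sudden late loss, a tolerated dose of dexamethasone is the first thing to try. It prevents the B16 fall, and a vehicle comparison will show whether that carries over to lung lines. If any line grows only in the perivitelline space, she should rank all three there.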